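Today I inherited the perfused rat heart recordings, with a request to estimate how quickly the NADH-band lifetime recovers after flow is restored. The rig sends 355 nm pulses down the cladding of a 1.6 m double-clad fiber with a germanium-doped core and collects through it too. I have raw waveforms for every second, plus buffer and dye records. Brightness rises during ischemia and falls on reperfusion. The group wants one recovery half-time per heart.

I should isolate the delayed heart pulse in every waveform before fitting any recovery curve. The fiber emits in the NADH band too, but mainly near its entrance, so its flash should precede the heart's by a round trip of about 16 ns.

If I averaged arrival times over everything, brightness changes would masquerade as lifetime changes. The error is roughly 16 ns times the flash's fraction of the signal, so a drift from 5% to 10% would invent a 0.8 ns drop.

I will locate the flash using buffer, start my gate in the dip before the heart's rising edge, and extend it over five to seven lifetimes. After baseline removal, my estimate is τ = ΣtI(t)/ΣI(t) − t₀, with I the gated signal and t₀ the dye's gated centroid minus its known lifetime.

Support for this comes from just one setup. I need to see an unsaturated flash and a flat buffer trace inside the gate, subtracting that trace if a tail persists. Then I can fit the half-times.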